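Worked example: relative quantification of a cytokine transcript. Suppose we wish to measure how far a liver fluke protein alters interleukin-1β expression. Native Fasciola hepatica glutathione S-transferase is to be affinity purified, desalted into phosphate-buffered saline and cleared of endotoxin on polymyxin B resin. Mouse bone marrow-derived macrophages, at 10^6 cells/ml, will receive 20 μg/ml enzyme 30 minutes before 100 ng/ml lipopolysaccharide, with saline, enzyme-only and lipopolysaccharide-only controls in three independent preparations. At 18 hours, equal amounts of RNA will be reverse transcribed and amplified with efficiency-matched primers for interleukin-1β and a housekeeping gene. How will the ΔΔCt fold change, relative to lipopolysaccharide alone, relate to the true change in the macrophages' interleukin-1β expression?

The enzyme, at about 25 kDa per subunit, is present at roughly 0.8 μM, against roughly 10 nM lipopolysaccharide. Even if this excess sequestered some stimulus, the resulting fall in transcript would be real and correctly measured. Residual endotoxin would likewise affect the biology, and appreciable contamination would show in the enzyme-only control.

Timing deserves consideration because interleukin-1β mRNA peaks within several hours and then declines. At 18 hours, however, it is normally still tens to hundreds of times above baseline. A million macrophages yield several micrograms of RNA, so even tenfold suppression, a delay of 3.3 cycles, should remain comfortably quantifiable. Reagent exhaustion occurs after threshold crossing and does not compress the difference.

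The reference transcript could shift with activation, but both compared groups receive lipopolysaccharide, so only an additional enzyme effect matters. A 0.3-cycle shift would introduce roughly 25% error, small beside a severalfold response. With equal RNA inputs, a substantial shift would be visible in the raw reference Ct values.

The fold change, calculated as 2^(−ΔΔCt), should therefore closely track the true relative change in interleukin-1β mRNA at 18 hours. A ΔΔCt of +2, for example, means about one quarter of the transcript level with lipopolysaccharide alone.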